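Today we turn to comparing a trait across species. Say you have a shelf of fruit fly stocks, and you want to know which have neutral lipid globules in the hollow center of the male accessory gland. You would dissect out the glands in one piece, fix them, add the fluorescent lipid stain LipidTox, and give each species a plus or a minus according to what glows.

Your clear pluses will stand, but write every minus as a question mark. In *Drosophila willistoni*, the globules are hard to see with LipidTox in a whole gland, yet they stain after you prick it. Dissecting more whole glands just repeats the mistake.

So for each dim species, stain pricked and whole glands together, and put a known positive such as *D. melanogaster* through the same handling. Then look by bright-field and differential interference contrast microscopy. Is the secretion still there? An emptied gland tells you nothing.

If pricking reveals stained globules, award the plus. If it doesn't, try fresh opened glands with LysoTracker Deep Red, which also marks these globules but isn't specific for lipid. A minus, meaning none detectable, requires retained contents, darkness with both dyes and a bright control.

A student asks, "Will pricking definitely make my species light up?"

No. It works in *D. willistoni*, whereas *D. virilis* shows little or no staining even when opened. You can't tell those situations apart from outside, so open every dim species before scoring it.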